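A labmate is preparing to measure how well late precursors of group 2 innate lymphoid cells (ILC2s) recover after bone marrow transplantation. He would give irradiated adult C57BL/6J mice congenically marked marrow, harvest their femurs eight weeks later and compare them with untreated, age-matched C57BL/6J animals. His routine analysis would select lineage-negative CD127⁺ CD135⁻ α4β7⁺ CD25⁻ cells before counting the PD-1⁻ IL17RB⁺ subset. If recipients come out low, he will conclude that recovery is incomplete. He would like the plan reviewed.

The α4β7 gate needs to go, starting with the controls. In resting adult C57BL/6J marrow, late ILC2 precursors have little surface α4β7, so this gate undercounts them by an amount that isn't established. Whether they are also dim after transplantation is an open question. If they are, recipients will be undercounted too, and if brightness differs between groups, that difference could imitate or conceal poor recovery. I recommend these steps.

1. Add ST2 and IL18Rα to the panel, and prepare background controls that each leave out one antibody.
2. From live single cells, remove those expressing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119. Separate donor from host with the congenic marker.
3. Retain CD127⁺ CD135⁻ cells whatever their α4β7 level, but save that measurement.
4. Inspect ST2 and IL18Rα in recipients beside the controls before fixing boundaries or sorting. Then select ST2⁻ IL18Rα⁺ cells. This replaces CD25 exclusion, which misses approximately one ST2⁺ ILC2 in twenty in resting marrow of this strain.
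5. Count PD-1⁻ IL17RB⁺ cells as late precursors, treating the name as provisional in recipients.
6. Verify that PD-1⁺ IL17RB⁻ uncommitted progenitors in the controls are α4β7-bright, and troubleshoot the stain if not. Then compare late precursor counts with and without his original gate in a few mice per group, to learn what it would cost.
7. To test ILC2 potential, grow sorted cells for five days on OP9-DL1 stroma. Conditions that work for uncommitted progenitors are mitomycin C-treated stroma, 20 ng/ml IL-7 and 50 ng/ml stem cell factor. Control late precursors should give mostly CD25⁺ ICOS-high ILC2s; otherwise, revisit the sort and culture. This cannot tell precursors from existing ILC2s or prove exclusive commitment. A separate aliquot should lack T-bet and RORγt, which mark other innate lymphoid lineages.

He should judge recovery from counts made without the α4β7 gate in both groups.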